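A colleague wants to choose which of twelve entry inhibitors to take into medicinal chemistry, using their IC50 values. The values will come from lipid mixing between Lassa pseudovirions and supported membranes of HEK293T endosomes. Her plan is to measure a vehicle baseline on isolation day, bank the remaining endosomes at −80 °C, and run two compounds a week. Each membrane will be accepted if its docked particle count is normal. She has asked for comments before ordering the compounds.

The ranking would be meaningless under this plan. Endosomes banked at −80 °C form malformed membranes that dock pseudovirions normally and no longer support fusion. Every such membrane would pass her acceptance test, and against a fresh baseline every compound would seem to block fusion even at its lowest dose. I recommend these changes.

1. Keep the endosomes at 4 °C, and make sure the person isolating them knows. This matters more than anything in the curve fitting. The pseudovirion aliquots can stay frozen.

2. Retire each preparation after two weeks. Six weeks of measurements will need at least three isolations.

3. In each session, check that the membranes are smooth and that docked particles fuse with vehicle alone. If they do not, stop and troubleshoot before using any compound.

4. Drop the single baseline. Refrigerated endosomes lose around a quarter of their activity over the fortnight, which would flatter compounds tested late. For each dose, divide the fraction of docked particles that fuse by the vehicle fraction from the same day and preparation. Do not adjust by a flat 25%.

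5. Fit these relative values against concentration to obtain each IC50, and repeat the leading compounds on another isolation.

If she cannot manage without a bank, she must validate it first. Cryoprotectants are not a proven fix. She should freeze a little of one isolation overnight, refrigerate the rest, and make three membranes from each on the same day, testing them with one particle batch. Poor fusion in the frozen portion alone rules the method out, though it does not identify the mechanism. Failure in both calls for troubleshooting and a repeat. Smooth membranes with equal fusion, well above a neutral-pH control, justify a further comparison with fresh endosomes after six weeks of storage.

For the present selection, she should proceed with three refrigerated preparations and daily vehicle controls.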